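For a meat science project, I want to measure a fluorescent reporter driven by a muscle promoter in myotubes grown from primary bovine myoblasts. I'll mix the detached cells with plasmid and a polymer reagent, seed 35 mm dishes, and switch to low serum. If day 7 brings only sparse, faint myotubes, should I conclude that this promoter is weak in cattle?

Transfect attached, nearly confluent myoblasts before judging the promoter. If the transfection solution replaces the medium, start with about 400 µL per dish, as half that can reduce expression.

In mouse C2C12 cells, polymer transfection in suspension can give visibly poor fusion and weak expression, for unknown reasons. That is only a risk in bovine cells, but it could mimic a weak promoter. To check, run attached transfection alongside suspension transfection and cells replated without complexes. Score fusion and fluorescence on day 7, and assess the promoter only in cultures that fuse well.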